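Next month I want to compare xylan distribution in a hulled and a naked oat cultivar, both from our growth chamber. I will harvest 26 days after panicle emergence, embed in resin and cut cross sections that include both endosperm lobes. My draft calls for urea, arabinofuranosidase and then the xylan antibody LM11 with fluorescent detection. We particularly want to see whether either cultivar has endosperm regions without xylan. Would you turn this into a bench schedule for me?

The important change is to build your maps on an NaOH pretreatment. In resin sections of oat at about 26 days, LM11 hardly labels the three to four cell layers underlying the aleurone, the outermost endosperm layer, after arabinofuranosidase. After NaOH they label strongly, and signal rises across the endosperm, including the lobes, which the enzyme brings out only faintly. Your draft could thus give you the very regions you are seeking even though they contain xylan.

**On the first day:**

1. Mount four consecutive sections from each grain. Soak them in 2 M urea for 30 minutes, then wash thoroughly with phosphate-buffered saline (PBS).
2. Working at room temperature, put sections A and B in 0.05 M NaOH for 90 minutes. Give C arabinofuranosidase, 1 mg/mL in PBS, for one hour. Leave D in PBS.
3. Wash them all until the rinse is neutral.
4. Treat B with xylanase, 1 mg/mL, for one hour. This digests xylan and should abolish genuine labeling.
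5. Block with 1% bovine serum albumin in PBS for 30 minutes.
6. Add LM11 in blocking buffer, leave it at least an hour on the bench, and continue overnight at 4 °C.

**On the second day:**

7. Wash, apply the fluorescent secondary, and photograph both cultivars without altering the settings.
8. Examine B first. If it still labels, settle the specificity problem before interpreting the others.
9. Compare A with C and D, region by region.

Avoid ranking the cultivars for xylan content by brightness, because it is uncertain whether alkali uncovers everything or washes some away. If you add an earlier harvest, repeat all four treatments there. Describe any region that is dark throughout as having no detected xylan, and reserve "absent" for chemical evidence. Wherever A fills a gap and B is blank, report masked xylan, and make your cultivar comparison from the A sections.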